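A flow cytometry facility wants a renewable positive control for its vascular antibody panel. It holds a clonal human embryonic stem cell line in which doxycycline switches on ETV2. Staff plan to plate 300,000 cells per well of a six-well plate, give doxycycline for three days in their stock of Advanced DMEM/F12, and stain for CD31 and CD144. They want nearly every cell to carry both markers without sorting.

The stock medium is the detail that matters. Advanced DMEM/F12 contains insulin, which lowers purity when ETV2 alone drives conversion, and this medium can leave most cells without both markers. Sparse plating is also unsuitable. Seed about 2 million cells per Matrigel-coated well in mTeSR with 10 µM Y-27632. The next day, confirm near confluence, rinse, and give plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline, renewed daily. At 72 hours, expect over 95% double-positive cells but fewer cells than were plated. Clones may differ, so verify purity before distributing the control.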